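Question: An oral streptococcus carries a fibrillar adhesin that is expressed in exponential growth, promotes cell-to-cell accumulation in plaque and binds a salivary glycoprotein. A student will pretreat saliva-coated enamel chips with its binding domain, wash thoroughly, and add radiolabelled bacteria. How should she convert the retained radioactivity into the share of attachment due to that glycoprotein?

Model answer: Leftover soluble protein might seem likely to interfere, but the wash removes it before the bacteria arrive.

The harder issue is that the inhibitor derives from a molecule that links like cells. If such an inhibitor self-associates, the measured change is the binding it prevents minus the binding it creates. Domain anchored on the glycoprotein might retain streptococci through their adhesin, so treating percentage inhibition as the glycoprotein's share would give too low a figure, even zero.

An adhesin's own domain can yield clumps and no fall in adherence, possibly by bridging. Whether this one bridges needs testing: if so, immobilised domain should capture adhesin-positive but not adhesin-negative cells. She should base her analysis on a different adhesin that covers the same glycoprotein, with buffer, the original domain and a nonbinding relative alongside, matching the proteins' molarity. She can then express adherence as 100 × treated mean / buffer mean, attributing any loss to this glycoprotein only if the blocker binds nothing else there. Because radioactivity gives only totals, she should also score clumping microscopically on duplicate chips.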